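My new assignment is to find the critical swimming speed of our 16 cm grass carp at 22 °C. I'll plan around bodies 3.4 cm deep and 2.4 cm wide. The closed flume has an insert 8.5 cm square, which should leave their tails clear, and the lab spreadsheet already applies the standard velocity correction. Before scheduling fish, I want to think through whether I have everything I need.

The body area is π × 3.4 × 2.4 / 4, or about 6.4 cm². The insert offers about 72 cm², so blockage is nearly 9%. That meets the usual rule, but carp like mine come out almost a quarter slower there than at 2%. Tail clearance doesn't prevent it, and the spreadsheet will win back just a fifth or so of what's lost.

Dividing 6.4 by 0.02 gives 320 cm², so I need a section about 18 cm square. Six body lengths makes it 96 cm long. The main expense is pumping about four and a half times as much water.

Could I do most runs in something smaller? A 12 cm square gets below 5%, though that isn't an established safe level. I'd have to randomize matched fish between it and the large section, with equal lengths, separate calibrations and identical conditions, and show that the interval on the corrected difference excludes anything important.

For one estimate, that's extra work. I'll request the bigger pump and use 18 cm throughout.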